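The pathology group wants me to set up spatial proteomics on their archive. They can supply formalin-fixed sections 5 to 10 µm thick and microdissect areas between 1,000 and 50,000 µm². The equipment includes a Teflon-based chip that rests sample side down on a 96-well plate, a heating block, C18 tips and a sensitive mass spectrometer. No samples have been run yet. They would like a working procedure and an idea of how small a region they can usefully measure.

The decision most likely to go wrong is the buffer. Low-input recipes usually include dodecyl maltoside (DDM) to keep protein off vessel walls. Here the sample hangs in a drop that barely touches a nonstick surface, so there is probably little to rescue. I should expect the best coverage without DDM and a growing penalty as it is added. I also want dilute triethylammonium bicarbonate (TEAB), which tends to outperform ammonium bicarbonate here.

My bench sequence will be as follows.

1. I cover each piece with 13 µL of 25 mM TEAB in water alone. If we cut directly into liquid, I use 15 µL and keep collection under 40 minutes.
2. I flip the chip over the prechilled plate, trapping vapour around each drop.
3. I heat at 90 °C for 40 minutes without the block's lid, then wait five minutes. Only about 1 µL should have gone, and every drop should still be hanging.
4. I pipette in 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, choosing 5 ng/µL for five cells or fewer.
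5. I leave the drops suspended for an hour at 37 °C. Moving digestion onto the tips could cost about half the identifications.
6. I quench with 1 µL of 10% formic acid and transfer to conditioned C18 tips with a one-minute spin at 800 × g.
7. I remove fixed cysteine alkylation from the search settings.

The detergent advice rests on limited evidence, and laboratories disagree. I will test zero DDM against a couple of doses on our tissue, including the smallest regions, using five or more matched pieces per condition. Separate searches will let me compare identifications, coefficients of variation and missed cleavages fairly.

Then I will run an area series beside reagent and empty-membrane blanks. Blanks alone can give hundreds of protein groups, so the smallest useful region must clearly exceed them.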